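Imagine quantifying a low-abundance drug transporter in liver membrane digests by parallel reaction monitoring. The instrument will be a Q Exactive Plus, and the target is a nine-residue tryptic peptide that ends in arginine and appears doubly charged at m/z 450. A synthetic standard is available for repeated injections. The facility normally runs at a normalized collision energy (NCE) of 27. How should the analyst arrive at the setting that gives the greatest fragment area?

Fragment area depends on how many precursors enter the collision cell and what share of them yield detectable products. Equal injections hold the first factor steady, so changes in area trace the effect of energy on the second.

To find the top of that curve, a search has to include it. The conventional estimate is 27 × (450 ÷ 500) × 0.9, or about 22. Yet on this instrument, short, doubly charged, arginine-terminated peptides in this mass range usually peak at a direct energy of 10-12. Small size alone cannot account for the difference, since the calculation already allows for m/z. Easy cleavage followed by further breakdown of useful fragments might contribute.

It follows that a window around 22 is badly placed. Starting at the instrument minimum of 10 leaves only one direction to explore. Inject there, then at successive increments of 2, until the area clearly diminishes. If it diminishes immediately, the best attainable value is at the instrument's boundary and should be described that way.

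The analyst should measure the transporter at direct energy 10 unless a higher step gives more clean area.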